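When can you trust a number from somebody else's system? Take two drugs that block the same mitochondrial enzyme. Move from human cancer cells to mouse melanoma cells, and one needs slightly more, while the other needs many times more, perhaps because its binding site differs. The published doses silently included the cells they were measured in, and gave no hint which would transfer.

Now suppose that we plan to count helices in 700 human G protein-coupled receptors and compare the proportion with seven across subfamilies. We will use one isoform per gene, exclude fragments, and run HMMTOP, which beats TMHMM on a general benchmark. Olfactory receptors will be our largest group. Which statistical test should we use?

Before you reach for chi-squared, notice that we chose our instrument by its record on a different population. Doing so projects that record onto every new group. Think of the programs as our two drugs, and the receptors as the unfamiliar cells. If one program stumbles over something that olfactory receptors share, it could stumble hundreds of times. You would get a tiny p-value and mistake a software weakness for a biological difference.

A general score tells you little about one family, however well we know its fold. HMMTOP can find seven helices in fewer than half of one receptor collection and nearly all of another, falling behind TMHMM or overtaking it. Labs disagree, and the reversal is unexplained.

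So check before you test. Trim signal peptides, and run both programs, with a couple of others, on well-characterized members of every large subfamily. Base your proportions on curated annotation or a consensus anchored to experimental evidence. Inspect the split votes and unusual counts, and only then compare the groups.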